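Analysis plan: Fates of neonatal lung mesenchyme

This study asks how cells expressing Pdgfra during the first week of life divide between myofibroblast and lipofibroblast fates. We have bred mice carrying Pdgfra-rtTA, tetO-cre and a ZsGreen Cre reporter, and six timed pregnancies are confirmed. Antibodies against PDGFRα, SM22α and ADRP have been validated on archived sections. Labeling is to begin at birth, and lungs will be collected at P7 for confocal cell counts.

The counts depend most on getting enough doxycycline into the newborns, so each pup will be injected. Feeding the dam alone reportedly labels far fewer cells, probably because milk carries too little drug. Maternal injection has the same dependence on milk.

1. Maintain pregnant females on ordinary chow, since prenatal induction can mark additional lineages, including endothelium.
2. At P0, weigh every pup assigned to induction and administer one intraperitoneal dose of doxycycline at 100 mg/kg. The volume in µL equals dose (mg/kg) × weight (g) ÷ concentration (mg/mL). A 10 mg/mL solution in sterile saline requires 13 µL for a 1.3 g animal. Use a needle of 30 gauge or finer, and record any leakage.
3. Supply the dam with 625 mg/kg doxycycline chow from that day through P7.
4. House an undosed litter separately. Its pups of matching genotype should show only rare ZsGreen cells.
5. In the first induced litter, calculate efficiency for each pup as cells positive for both ZsGreen and PDGFRα divided by all PDGFRα-positive cells. Compare this with the undosed background.
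6. If coverage is poor, review injection technique first, and then pilot repeat dosing before committing further litters.
7. Calculate fate separately as the fractions of ZsGreen cells expressing SM22α and ADRP. Expect mostly myofibroblasts and a small minority of lipofibroblasts. A sparsely labeled lung could show the same split, so these fractions cannot replace step 5.
8. Report the traced population as cells that expressed the driver between P0 and P7, together with their descendants. Continued dosing rules out interpreting it as a pulse at birth.

Evidence for the benefit of injection is qualitative, and the milk explanation is presumed. Any extension to another driver or tissue will begin with a pilot comparing routes, since maternal dosing may be adequate there.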